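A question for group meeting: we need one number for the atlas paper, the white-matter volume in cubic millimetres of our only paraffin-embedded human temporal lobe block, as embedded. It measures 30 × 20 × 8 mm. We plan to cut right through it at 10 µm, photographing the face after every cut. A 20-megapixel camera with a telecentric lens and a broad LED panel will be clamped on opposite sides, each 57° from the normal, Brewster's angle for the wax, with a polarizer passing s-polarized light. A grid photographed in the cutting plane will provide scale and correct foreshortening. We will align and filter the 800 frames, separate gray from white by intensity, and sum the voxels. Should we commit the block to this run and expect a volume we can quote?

The sampling is ample, since 800 cuts at 10 µm span the 8 mm depth. Processing shrinkage does not matter because the volume is wanted as embedded, and imaging the block face avoids section distortion. The telecentric lens and grid should handle foreshortening. The tilted view may soften focus toward the edges, but that will be apparent on the grid before any cutting.

The harder matter is what sets a pixel's brightness. With lamp and camera at equal and opposite angles, the camera sees the mirror reflection of the panel. At Brewster's angle that reflection is essentially all s-polarized, so this polarizer keeps the glare and discards about half of the diffuse light returning from within. That usefully suppresses deeper tissue showing through the wax, which would otherwise smear boundaries between slices. However, it also means that intensity mainly reports the refractive index and smoothness of the cut surface.

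White matter normally looks white because myelin scatters light within the tissue. Paraffin processing extracts much of that lipid and fills both gray and white matter with the same wax. The two may still cut to different textures and so reflect differently, and the arrangement could work well for that reason. But nothing stated shows that they do, and knife marks, chatter or uneven infiltration would change the same signal. The frames could outline tissue against wax beautifully while separating gray from white poorly, or along a boundary that is not anatomical. Alignment and filtering cannot recover missing contrast, and a threshold will return a plausible volume either way. With only one block, that uncertainty has to be settled before it is consumed.

The block should not be committed yet. The rig should first be tried on expendable, similarly processed brain, with the intensity segmentation compared against myelin stains of the matching sections. If the boundaries agree, the run can proceed, with sections kept at regular intervals so that stained areas provide an independent volume for the real specimen. Confidence is high that this trial is warranted, while the ability of the present optics to deliver a quotable number remains unknown.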